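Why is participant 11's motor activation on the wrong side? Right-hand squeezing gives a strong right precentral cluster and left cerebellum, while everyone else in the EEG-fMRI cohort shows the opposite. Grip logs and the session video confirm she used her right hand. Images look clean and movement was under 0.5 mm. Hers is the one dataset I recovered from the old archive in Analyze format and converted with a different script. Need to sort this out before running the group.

Her images were almost certainly flipped left to right during conversion. Analyze format doesn't store handedness reliably, so the script may have assumed the wrong convention. Having both cortex and cerebellum reversed fits a mirror image, and normalisation won't correct or flag it.

The best fix is to find her original DICOMs or scanner files, convert them with the same tool as everyone else, and rerun preprocessing and the first level.

If only the Analyze files survive, confirm the flip independently of the activation. The quickest check is to put another participant's Analyze files from that archive through the same script and compare with their trusted images. A side marker or another correctly oriented scan of her would also settle it. Check the structural and functionals separately, as they may not both be flipped.

Once confirmed, work on copies of the converted, unprocessed images. In SPM Display, set resize x to -1 and apply the reorientation to every affected volume, then redo preprocessing. Don't just flip the final contrast, because her anatomy was normalised to the wrong hemispheres.

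If you can't establish orientation, leave her out of the group, since flipping her to match the expected result is circular. Her EEG offers a useful cross-check meanwhile: stronger mu and beta suppression at C3 than C4 would support normal lateralisation.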